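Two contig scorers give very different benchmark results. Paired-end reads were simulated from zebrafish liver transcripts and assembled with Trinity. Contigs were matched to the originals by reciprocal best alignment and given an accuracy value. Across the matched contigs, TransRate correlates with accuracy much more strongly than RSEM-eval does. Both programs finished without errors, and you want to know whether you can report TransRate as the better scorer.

Repeat the comparison without bottom-scored contigs, and report it beside the original. A contig enclosed by a longer one can forfeit its reads and be scored as worthless despite a correct sequence. Alignment accuracy takes no account of redundancy, so these contigs can create a large lead that vanishes or reverses without them.

1. Plot both scores against accuracy, and look for a low band extending to accurate contigs.
2. Mark contigs at TransRate's minimum. For RSEM-eval, start with impact scores of zero or less, and check them against read counts.
3. Confirm that accurate marked contigs are enclosed by others and have hardly any assigned reads. True misassemblies may share the band.
4. Exclude contigs marked by either tool from both Spearman calculations, using average ranks for ties.
5. For the full and reduced sets, list the size, correlations, and difference with a paired bootstrap interval. Include each tool's marking rule and total.

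Claim a winner only if it leads in both sets, and test other assemblers before generalizing. Never substitute the reduced result for the full one, because the tested scores determined what was excluded.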